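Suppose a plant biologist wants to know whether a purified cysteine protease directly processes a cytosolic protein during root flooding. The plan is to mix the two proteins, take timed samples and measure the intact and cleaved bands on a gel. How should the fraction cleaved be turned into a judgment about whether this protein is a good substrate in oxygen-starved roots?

Compare pH 6.5, 7.0 and 7.4 before judging the substrate poor. The reason follows from how a band accumulates.

Assume that the enzyme remains stable and the substrate is well below saturation. Intact substrate S then disappears as dS/dt = −kES, where E is enzyme concentration and k is catalytic efficiency. Integration gives the fraction cleaved, f = 1 − exp(−kEt), so k = −ln(1 − f)/(Et).

However, k depends on pH. A neutral digest measures only its neutral value, however good the controls, whereas oxygen-starved root cells acidify. Carrying that value into the root assumes that acidity changes nothing. This assumption fails for caspase-8, which cuts gasdermin E markedly better at pH 6.5. The plant pair may behave differently, so measure it.

In otherwise identical MES/HEPES buffers, start with 2 µM substrate, with and without 100 nM protease. Sample at 0, 30 and 120 minutes, including inhibitor and cleavage-site mutant controls at pH 6.5, and calculate k from one gel. Judge the substrate at the pH nearest that measured in flooded root cells, and state that pH.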